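A control that partly imitates the treatment makes the treatment look smaller.

In gene editing, control clones that have undergone Cas9 selection can contain far less of the target protein than the original line. The reason is unknown. Being partway to a knockout already, they may obscure what removing the protein does.

In pharmacology, CLR03 serves as the inactive counterpart of the inhibitor CLR01, but at higher doses it reduces the viability of serum-free fibroblasts. Signals then fall in both sets of wells, disguising true inhibition. The biology differs, but either problem shows up against untreated cells.

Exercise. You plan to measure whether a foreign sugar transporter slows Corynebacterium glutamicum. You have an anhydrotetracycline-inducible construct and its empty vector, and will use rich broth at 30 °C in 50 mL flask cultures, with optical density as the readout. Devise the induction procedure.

Solution. The obvious reference, induced empty vector, has been through an intervention, just like the selected clone and the analogue-treated well. If that reduces growth, the transporter's cost will be understated or missed. The untreated sample needed to find out is the same strain without inducer.

Plasmid-free cells cannot substitute. In E. coli they tolerate anhydrotetracycline from inoculation, while cells with an empty tet-inducible vector can be slowed, by an unknown route. Waiting until OD600 0.5 avoids this in E. coli without concealing growth arrest. For Corynebacterium, both problem and remedy need testing.

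Give the empty-vector strain your intended dose, or solvent, at OD600 0.1, 0.25 and 0.5. Adopt the earliest density at which growth is unaltered, reducing the dose if none qualifies. Then split three cultures of each strain at that density, confirm expression, and compare the doublings lost on induction.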